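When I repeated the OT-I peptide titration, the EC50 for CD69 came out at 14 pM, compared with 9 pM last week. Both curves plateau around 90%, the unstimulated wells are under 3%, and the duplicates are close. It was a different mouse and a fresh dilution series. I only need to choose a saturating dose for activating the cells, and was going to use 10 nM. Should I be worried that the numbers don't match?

No, 9 and 14 pM are effectively the same result. A twofold or threefold shift is ordinary with a different mouse and a fresh dilution series, and your plateaus, background and duplicates all look good.

Go ahead with 10 nM. It's about 700 times the higher EC50, so you'll be comfortably saturating on either curve, and there's no need to titrate again. Single-use aliquots of concentrated peptide stock will help keep it that consistent.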